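How much does a good beginning prove? B cells exposed to the cytokine IL-13 phosphorylate the protein STAT6 within minutes. In some donors, a truncated receptor permits this step but dampens the next day's response, so phosphorylation overrates them.

Stored algae can likewise give a reassuring dark-adapted fluorescence ratio while carrying out no detectable photosynthetic electron transport, because the ratio never tests continuous operation in light. In each case, the measurement asks less of the cell than the real task does.

**Worked case.**

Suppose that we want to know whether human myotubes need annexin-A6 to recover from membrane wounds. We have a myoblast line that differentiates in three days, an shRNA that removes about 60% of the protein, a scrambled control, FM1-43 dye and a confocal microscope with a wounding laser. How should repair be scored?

Recovery has both a quickly visible phase and a lasting outcome, and cells can get through the first without achieving the second. A few minutes of dye entry is the counterpart of phosphorylation or the algal ratio, so counting only unmistakable leaks may understate the defect. Unlike those markers, the trace can also be plainly ambiguous. After partial knockdown, about half may be unclassifiable, probably because residual annexin varies. Evidence across laboratories is mixed, so check by collecting both readouts.

Test whether depleted myoblasts fuse, and if not, transduce eight hours after starting differentiation. Number targets and unwounded neighbours on gridded glass. Wound about one square micrometre in 2 mM calcium, and label traces repaired, unrepaired or undetermined. An hour later, score every cell as attached or missing. If the neighbours remain, compare the groups chiefly on the fraction of wounded cells lost.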